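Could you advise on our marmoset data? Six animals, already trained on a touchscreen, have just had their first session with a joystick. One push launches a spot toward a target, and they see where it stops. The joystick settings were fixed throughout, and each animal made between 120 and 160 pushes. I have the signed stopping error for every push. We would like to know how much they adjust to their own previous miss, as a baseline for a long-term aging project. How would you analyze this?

What matters most is separating the pushes spent learning the joystick from those made afterward. A newcomer's early misses are large and mostly on one side, so they dominate a whole-session regression and depress the rate. Your baseline would partly record how badly each animal first guessed. A constant-rate state-space model does not automatically solve this, because those misses drive its estimate too.

I would treat each marmoset as follows.

1. Run an intercept-only robust regression, with bisquare weights, on its final ten signed errors. The intercept is a robust mean.
2. Save the width of that mean's 95% confidence interval, which is 2·t(0.975, n−1) times its standard error for n pushes.
3. Bring in the preceding push and refit. Continue until you have included the first push.
4. Call the span with the smallest width the steady state. Stable pushes tend to shrink the interval, while pushes from the learning period inflate it.
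5. Using that span alone, robustly fit e[t+1] − e[t] = b0 + b1·e[t].
6. Report −b1, its confidence interval, and the push numbers included.

Next, graph the session with the span shaded. The errors inside should be level and close to zero. You will get a span even from an animal that never settled, so be wary of drift or a very short selection. The rule's backing is largely simulated, and I would not assume it suits marmosets without checking that a somewhat later starting push gives much the same rate.

Also, do not read the answer as the fraction of each miss corrected. It is roughly one minus the lag-one autocorrelation, so uncorrelated noise scores about one. Shuffle the steady-state errors repeatedly and refit to obtain a reference.

If you later insert surprise perturbations, they will restart learning. Analyze those blocks by regressing the next error on perturbation size, and do not compare that different quantity with this baseline.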